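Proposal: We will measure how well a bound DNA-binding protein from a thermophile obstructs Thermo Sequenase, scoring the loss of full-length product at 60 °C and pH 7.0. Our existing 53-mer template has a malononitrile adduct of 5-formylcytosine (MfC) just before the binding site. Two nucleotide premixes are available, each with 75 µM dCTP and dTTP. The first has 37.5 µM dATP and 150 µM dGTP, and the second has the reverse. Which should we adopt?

Review: Before reaching the obstacle that you want to study, the polymerase passes a fork at which it can use either of two substrates. If one of them leaves it poorly placed to carry on, the fork becomes an obstacle too, and its severity depends on the proportions in the tube.

The second premix looks natural, given that MfC is read as T in conversion sequencing. At neutral pH, however, this enzyme also inserts G, and its pausing comes from the A insertions. Estimates from the related KlenTaq put A at about 30% of insertions with the first premix and 85% with the second. These aren't stall fractions, but they show the direction. The second would deplete full-length product before any protein was added, and would put stops just where you might attribute them to the protein.

Adopt the first premix, with 37.5 µM dATP and 150 µM dGTP. Begin with a protein-free extension for two hours, since crossing the adduct is slow, and record the ratio of stalled to complete strands as your baseline. Should the stop remain strong, cut dATP further relative to dGTP, check that no new stops appear from dATP shortage, and hold that ratio throughout the protein series.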